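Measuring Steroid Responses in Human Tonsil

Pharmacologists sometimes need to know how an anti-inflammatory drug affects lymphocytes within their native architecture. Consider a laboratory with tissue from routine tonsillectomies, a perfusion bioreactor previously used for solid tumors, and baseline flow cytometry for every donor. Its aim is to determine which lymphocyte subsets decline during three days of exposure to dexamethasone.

The natural first choice is the collagen sponge sandwich used for tumors. With tonsil, however, this arrangement releases immune cells into the medium and lowers viability, and either loss can mask or mimic a drug effect.

Agarose embedding reduces both. Immerse four 3 mm pieces in 300 µL of 0.5% agarose at 40 °C, and mount the solidified block without sponges in 10 mL of medium. Pump 3 mL in and out at 1 mL/min, waiting five seconds at each reversal. Run drug and vehicle chambers for every donor. On day three, section two pieces and dissociate two for subset markers and Annexin V/DAPI.

Normalize to the donor's fresh values, then compare drug with vehicle, since natural killer cells can decline through culture alone. The benefit of embedding is not yet widely confirmed, so estimate it in a pilot, taking retention as the tissue's share of all cells in tissue and medium.

The same mount accommodates cell therapies. Despite the gel's tight mesh, a few circulating CAR T cells enter and deplete B cells in roughly two days.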